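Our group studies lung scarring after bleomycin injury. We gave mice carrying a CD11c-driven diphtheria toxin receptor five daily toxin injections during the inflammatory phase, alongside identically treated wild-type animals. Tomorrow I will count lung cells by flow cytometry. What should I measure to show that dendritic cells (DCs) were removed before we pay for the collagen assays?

Base your decision on XCR1+ cDC1s and CD26-high Mgl2+ cDC2s, calculating 1 − (mean transgenic count / mean wild-type count) for each. Count CD26-low CD64+ inflammatory DCs separately, taking care not to discard them with macrophages. During repeated dosing in inflamed lung, these cells can rise beyond control levels and hide the entire conventional DC loss, leaving MHCII+CD11c+ and CD11b+ totals undiminished despite effective depletion. This is known only from a fungal allergy model, so plot all three subsets beside the totals to see whether it also happens after bleomycin.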